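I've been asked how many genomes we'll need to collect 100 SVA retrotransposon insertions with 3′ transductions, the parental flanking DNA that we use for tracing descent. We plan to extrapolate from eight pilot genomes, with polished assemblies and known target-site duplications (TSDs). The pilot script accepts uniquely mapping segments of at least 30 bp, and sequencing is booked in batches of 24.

Miscalled bases would be the usual worry, but these assemblies are polished. What bothers me is that the yield comes through a pass-or-fail screen. Screens fitted to typical cases silently drop the unusual ones. Fly geneticists who judge transposon excisions by PCR band size can discard mutants that lack the protein, possibly through a tiny, distant lesion.

Our script would likewise understate the yield, and I'd book too many genomes.

SVA transductions run down to about 9 bp, often just the source's TSD, and sibling copies can give longer ones several hits. Before booking, I'll drop the floor and match short segments to the sequence immediately after candidate parents' tails. Among multiple hits, I'll exclude probable copies, which have a following poly(A) tail or share a TSD pair with an SVA. Then I'll extrapolate from the corrected count.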